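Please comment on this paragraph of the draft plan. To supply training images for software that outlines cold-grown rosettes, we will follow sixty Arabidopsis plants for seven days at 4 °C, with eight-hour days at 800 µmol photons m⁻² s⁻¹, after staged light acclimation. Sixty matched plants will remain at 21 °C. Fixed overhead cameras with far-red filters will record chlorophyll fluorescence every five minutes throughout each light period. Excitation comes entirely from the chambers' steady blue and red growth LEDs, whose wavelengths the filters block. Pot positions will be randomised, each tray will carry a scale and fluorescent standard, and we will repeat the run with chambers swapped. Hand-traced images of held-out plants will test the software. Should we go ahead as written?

Your aim is to outline rosettes, so the question is whether the software could score well while outlining the wrong thing.

Cold and strong light will change fluorescence yield through quenching and photoinhibition, and Arabidopsis is known to accumulate anthocyanins under these conditions. If that made leaves disappear, the software and the person tracing could agree on the same incomplete outline. However, quenching reduces fluorescence without abolishing it, anthocyanins absorb little of the red excitation, and 800 µmol photons m⁻² s⁻¹ is ample illumination. Leaves should stay well above the background. Their changing brightness would complicate a measurement of photosynthesis, but here it supplies useful variety for training.

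Reflected light could also produce a convincing plant image without being fluorescence. Your filters block the LED wavelengths, though, so that explanation falls away. Steady lamps remove the concern about flicker, and because you record only during the light period, excitation is always available. Imaging also adds no light that could alter the plants. The sixteen-hour gaps would matter for continuous tracking of leaf movement, but they do not affect outlining individual frames.

A good score might instead reflect memorisation, since frames five minutes apart are almost identical. Holding out whole plants prevents those near duplicates from appearing on both sides of the test. The software could learn cues specific to a chamber or position, but randomisation and the chamber swap separate those from temperature, while the scale and standard reveal changes in magnification or signal.

Finally, plants grow little in a week at 4 °C, so the many frames will contain fewer distinct shapes than their number suggests. You will still have 120 cold-treated individuals across the two runs, with the warm plants broadening the range of sizes and postures. That is a reasonable training set for such high-contrast images, and the hand tracings test the very output you need.

I am fairly confident that none of these possibilities undermines the stated purpose. Go ahead as written.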